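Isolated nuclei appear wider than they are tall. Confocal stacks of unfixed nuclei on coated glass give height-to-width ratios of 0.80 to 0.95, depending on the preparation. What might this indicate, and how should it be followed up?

Ratios of 0.80 to 0.95 are unsurprising and most likely reflect mild flattening as soft nuclei adhere to the coating. Nuclei can also retain some of their shape from spread cells. Differences between preparations could come from adhesion, buffer, storage or isolation damage, so they don't yet demonstrate different stiffness.

I'd follow up in this order:

1. Check the axial scale with 10 to 15 µm fluorescent beads in the same buffer. Use a water immersion objective and steps of about 0.3 µm. Oil objectives exaggerate height in aqueous samples, so the nuclei could be flatter than they appear.
2. Inspect side views. A flat base under a rounded top suggests adhesion, while a symmetrical ellipsoid suggests retained shape.
3. Split one preparation between your usual coating, a tenfold dilution and BSA-blocked glass. Rounder nuclei on the less adhesive surfaces confirm a coating effect.
4. Image at 10, 30 and 60 minutes to detect spreading, keeping the chamber sealed against evaporation.
5. Compare about 30 nuclei from each of three preparations, with identical salt, magnesium, storage history and thresholding. Record volume too, since changes point towards buffer effects, storage or damage. Nuclei frozen in glycerol may stay smaller and sit flatter even back in their usual buffer, so if any of yours were, compare fresh and thawed halves of one preparation.

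If adhesion explains it, use the weakest coating that holds them and a fixed settling time. If the shape persists on blocked glass, accept it and use each nucleus's measured height in any mechanical analysis.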